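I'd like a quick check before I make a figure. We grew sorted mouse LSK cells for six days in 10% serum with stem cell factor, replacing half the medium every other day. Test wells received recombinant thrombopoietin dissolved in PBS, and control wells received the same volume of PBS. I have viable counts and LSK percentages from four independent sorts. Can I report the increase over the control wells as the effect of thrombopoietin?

Yes, use the PBS wells as your reference. Multiply each viable count by the LSK fraction of viable cells, then compare treated and control wells in pairs by sort, reporting both total and LSK numbers.

A buffer reference can overstate a protein's contribution when the protein rides on phospholipid/apoA-I nanodisks, because those particles can expand LSK cultures themselves. Your thrombopoietin was simply dissolved in PBS, so the control already matches its vehicle. No additional arm is needed, and treated divided by control gives the fold effect.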